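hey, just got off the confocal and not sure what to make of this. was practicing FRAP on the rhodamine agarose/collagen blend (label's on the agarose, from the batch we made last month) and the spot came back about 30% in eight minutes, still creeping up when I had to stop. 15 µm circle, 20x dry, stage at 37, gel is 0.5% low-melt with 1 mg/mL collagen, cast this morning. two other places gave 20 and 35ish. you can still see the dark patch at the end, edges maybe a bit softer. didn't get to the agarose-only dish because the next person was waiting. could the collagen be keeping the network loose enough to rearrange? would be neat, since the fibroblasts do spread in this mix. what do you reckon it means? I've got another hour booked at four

My bet is that you're seeing mobile label, either leftover free rhodamine or agarose chains that never joined the network. If the batch was only washed in water or buffer, suspect dye first, since plenty can remain after weeks. It would have to be sticking to something to recover this slowly, and loose chains in 0.5% low-melt at 37 °C also fit the creep. The lasting patch suggests most of the network stays put, and fibroblasts could spread on the collagen regardless.

At four, I'd do this:

1. Run the agarose-only dish first, prewarmed, for 15 minutes with identical settings. Similar recovery means you don't need collagen to explain it.
2. Repeat on the blend. In both dishes, bleach 15 and 30 µm circles well apart in one field. Diffusion takes about four times longer in the larger spot, while recovery limited by network exchange or dye unsticking is roughly independent of size.
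3. Take a few fast frames, then one every 15 seconds. Normalise to an unbleached region and use focus lock if available, since drift can mimic recovery.

Also start soaking a spare piece in warm PBS now. Fluorescence in the bath, with less recovery after overnight washing, would confirm mobile label, but a blank bath won't exclude it. To remove free dye, dissolve some labelled stock in DMSO, precipitate with acetone, soak in acetone overnight, then rinse and dry. Rhodamine on low-melt may not clean up fully, so recast and repeat the FRAP. Rearrangement becomes worth chasing if recovery survives that cleanup, ignores spot size and is greater with collagen.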